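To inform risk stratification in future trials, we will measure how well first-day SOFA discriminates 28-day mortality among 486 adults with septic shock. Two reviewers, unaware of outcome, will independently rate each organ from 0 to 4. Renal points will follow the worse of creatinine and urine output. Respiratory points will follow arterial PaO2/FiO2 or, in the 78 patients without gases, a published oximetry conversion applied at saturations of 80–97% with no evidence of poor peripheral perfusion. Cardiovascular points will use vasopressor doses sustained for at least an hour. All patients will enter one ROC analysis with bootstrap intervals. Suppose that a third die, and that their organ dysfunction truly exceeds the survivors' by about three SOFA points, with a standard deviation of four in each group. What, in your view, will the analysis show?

Let's draw two overlapping bells, one for 162 deaths and one for 324 survivors, with centres three points apart and standard deviations of four. The AUC is the chance that a randomly chosen patient who dies outscores a randomly chosen survivor. That difference has a mean of 3 and a standard deviation of 4 times the square root of two, or about 5.7. We are therefore 0.53 standard deviations above zero, which gives a probability of about 0.70.

Now we ask whether the scoring could lose that separation. Oximetry flattens near full saturation and becomes unreliable with poor perfusion, but the conversion is restricted to avoid both conditions. It also affects one organ in only 16% of patients. If it adds roughly one point of error in each of them, we add about 0.16 to a variance of 16, moving the AUC by about 0.001. Even a consistent one-point offset would do little, since it would need to fall very unevenly between deaths and survivors to dent a three-point gap.

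Next we look for a ceiling. Patients on sustained noradrenaline all score 3 or 4 for circulation, so that component has little room to discriminate. However, five other organs remain free to vary, and plausible mean totals of roughly 9 and 12 sit at least three standard deviations below the maximum of 24. Even losing half a point of separation would only lower the AUC to about 0.67, and ordinary cardiovascular scoring is part of the SOFA performance we want to measure anyway.

We should therefore see an AUC near 0.70, with a standard error of roughly 0.026 and a bootstrap 95% interval of about 0.65 to 0.75. A cutoff midway between the means gives roughly 65% sensitivity and 65% specificity. That is moderate discrimination, useful for stratifying trials but too weak to predict individual outcomes.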